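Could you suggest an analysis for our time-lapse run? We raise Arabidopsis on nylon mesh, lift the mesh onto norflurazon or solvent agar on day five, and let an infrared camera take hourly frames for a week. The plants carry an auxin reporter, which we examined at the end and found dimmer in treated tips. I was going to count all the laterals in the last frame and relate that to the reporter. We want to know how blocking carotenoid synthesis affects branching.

Your last frame is the product of two successive responses. Norflurazon inhibits phytoene desaturase, as fluridone does, so expect root auxin to rise during the first day and extra laterals to appear on existing root. Later growth slows and branches poorly, and the tip reporter dims at around six days. A final total can cancel the gain against the loss.

Here is my plan.

1. Fix a digital landmark at each tip in the first frame after the lift.
2. Follow emerged lateral counts and segment lengths on both sides of it, day by day. Keep both series, since the lower one alone shows only inhibition.
3. Compare each with its solvent counterpart, concentrating on days three and four. More laterals above the landmark show stimulation regardless of root length.
4. In a fresh batch, assay auxin at 8 to 24 hours with shoots removed. Your late reporter reading says nothing about that period.

These timings come from fluridone under one set of plate conditions, so let your films confirm the window.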